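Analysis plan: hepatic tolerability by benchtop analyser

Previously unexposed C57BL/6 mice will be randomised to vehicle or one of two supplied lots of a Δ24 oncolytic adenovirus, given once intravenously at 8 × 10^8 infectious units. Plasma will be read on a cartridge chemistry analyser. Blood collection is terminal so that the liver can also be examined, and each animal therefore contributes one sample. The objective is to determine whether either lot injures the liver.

The conventional design uses one necropsy time, which can miss an entire phase of injury. Day 3 may be too late for the enzyme rise accompanying capsid-associated Kupffer cell death, whereas 12 hours precedes the potentially severe damage linked to hepatic viral gene expression.

Each arm, including vehicle, will therefore contain a 12-hour cohort and a 72-hour cohort. Because reported patterns conflict and C57BL/6 Kupffer cells take up less virus than BALB/c cells, a pilot at 6, 12, 24, 48 and 72 hours will check these choices. An early and a late cohort will be retained regardless.

Outcomes will be ALT, AST and LDH, with LDH assayed separately if the cartridge omits it. Within each time, one-way ANOVA with Dunnett's test will compare lots against vehicle. Particle doses will be reported, and early livers will undergo flow cytometry for Kupffer cell loss.

Clinical observations will cover minutes 10–30 and continue, with weights, until necropsy under predefined humane endpoints. A lot will be called tolerated only if both cohorts support that conclusion.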